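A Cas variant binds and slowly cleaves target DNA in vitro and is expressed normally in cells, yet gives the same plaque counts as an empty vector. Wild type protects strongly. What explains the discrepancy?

Most likely the variant cuts too slowly to beat the phage, and plaque counts are hiding its residual activity. An in vitro reaction can run for an hour with excess enzyme, but an infecting genome starts replicating within minutes. Once copies accumulate faster than they are destroyed, plaques form at full efficiency, so a modest rate defect can look like a complete null.

The possibilities, in order, are these:

- Cleavage is too slow. Compare single-turnover time courses with wild type at 37 °C, sampling from about 10 seconds to an hour, since endpoints hide large differences. Higher expression or a spacer against an early-injected region may recover some protection.
- Target recognition fails under cellular conditions. Cells have less free magnesium than most reaction buffers, plus a great deal of competing DNA. Repeat the assay with 1 to 2 mM magnesium, about 150 mM potassium glutamate and nonspecific DNA. A disproportionate drop relative to wild type points here.
- Too little active complex forms. A normal western blot doesn't show that the protein is soluble or loaded with guide. Check the soluble fraction and co-purifying RNA, and try more guide or expression at 30 °C.
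- Cleavage is incomplete. A variant that mainly nicks can look active on a denaturing gel, yet nicks are readily repaired. Use a supercoiled plasmid to distinguish nicked from linear product.

I would start with plasmid transformation, which can reveal weak interference, probably because the outcome is settled in one cell rather than over repeated infections. Induce before making cells competent, then electroporate about 10 ng each of target, seed escape mutant and empty plasmids, using three batches with nontargeting and nuclease-dead controls. A reproducible, target-specific drop in colonies shows that the variant works in cells but too weakly for phage defence. This can be more sensitive than plaquing in E. coli type I-E, but in other systems check it with a known weakened variant.

Alongside it, run that supercoiled plasmid time course, in both standard and low-magnesium buffer, because it tests rate, magnesium dependence and nicking together. Use the same spacer and PAM as in the phage assay throughout.

If transformation barely drops, follow loss of a target plasmid over 20 to 30 generations without selection. Smaller plaques or delayed lysis in liquid culture at a multiplicity of about 0.01 can also reveal activity that plaque counts miss.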